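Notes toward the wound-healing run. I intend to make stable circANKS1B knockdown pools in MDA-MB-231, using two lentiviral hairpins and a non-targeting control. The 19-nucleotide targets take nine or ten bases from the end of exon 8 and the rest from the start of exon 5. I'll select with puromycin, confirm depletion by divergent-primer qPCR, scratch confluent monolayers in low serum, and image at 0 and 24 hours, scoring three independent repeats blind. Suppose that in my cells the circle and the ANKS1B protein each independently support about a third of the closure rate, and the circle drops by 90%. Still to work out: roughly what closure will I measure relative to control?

The ANKS1B precursor can become either linear mRNA, which makes the protein, or the circle joining exon 8 to exon 5. Hairpin-derived guides act mainly in the cytoplasm after splicing, so destroying circles should not divert precursor from the linear route.

The main risk is that the guides also silence the linear message, which would bring closure down towards 40% of control. However, the two halves of each target lie apart in that message, each offering only nine or ten matched bases. Efficient cleavage needs pairing through the seed and across the centre of the guide. A seed match alone could cause some repression, but such sites in coding sequence are usually weak, so the protein should be largely spared. Linear-specific qPCR would check this, since divergent primers report only the circle.

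Puromycin then removes untransduced cells, and the 90% depletion already includes any poorly silenced survivors. At the scratch, low serum limits the contribution of division, so closure mainly reflects migration.

The loss is therefore 90% of one third, or 30% of the rate, while the protein's third and the remaining third are retained. Closure should be roughly 70% of control with either hairpin, provided control wounds are still open at 24 hours.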